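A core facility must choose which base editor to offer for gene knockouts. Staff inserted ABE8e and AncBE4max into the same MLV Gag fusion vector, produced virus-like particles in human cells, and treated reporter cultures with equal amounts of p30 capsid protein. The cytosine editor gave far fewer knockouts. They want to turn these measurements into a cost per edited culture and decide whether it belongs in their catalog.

Delivered editor scales as particles taken up × editor per particle. Helper Gag-Pol assembles without cargo, so matching p30 leaves the second factor uncontrolled. That factor depends on fusion production, which native Gag codons can restrict, while speedy ABE8e may tolerate the shortage. The calculated cost therefore partly reflects the vector.

Before pricing, humanize the fusion's Gag codons without altering its protein sequence or the helper. Prepare both versions together, measure editor/p30 by ELISA, and compare matched-dose editing. If both increase, price the recoded formulation. Gains vary, so check several targets.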